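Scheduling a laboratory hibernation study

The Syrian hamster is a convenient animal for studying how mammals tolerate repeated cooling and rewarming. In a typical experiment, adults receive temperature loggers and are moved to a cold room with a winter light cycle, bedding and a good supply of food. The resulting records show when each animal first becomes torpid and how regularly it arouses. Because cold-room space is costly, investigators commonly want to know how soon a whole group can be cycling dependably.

The answer depends largely on feeding. Generously supplied hamsters take roughly three months to start, whereas scarcity after cold acclimation reduces the total to roughly one.

Animals first spend days 0–20 caged individually at 5 °C, with eight hours of light and normal food. They should finish this stage at 115–135 g, as those above 140 g often hibernate poorly. Hoards are then removed without disturbing nests. The ration is 10 g on day 21, 5 g on day 22 and 3 g on each later day, with water freely available. Most begin hibernating about ten days into restriction.

Entry does not guarantee sustained cycling, so the two are scored separately from temperatures logged at least every 90 minutes. Abbreviated acclimation can leave animals unable to keep cycling, probably because brown fat is underdeveloped.

Failed arousal can be fatal. Explicit ethical approval, agreed rescue limits and daily five-minute breathing checks are essential, and undetectable breathing is a veterinary emergency. The timings derive from a single laboratory and the food type is uncertain, so a pilot is advisable. The procedure is unsuitable for studying spontaneous onset or outcomes confounded by underfeeding.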